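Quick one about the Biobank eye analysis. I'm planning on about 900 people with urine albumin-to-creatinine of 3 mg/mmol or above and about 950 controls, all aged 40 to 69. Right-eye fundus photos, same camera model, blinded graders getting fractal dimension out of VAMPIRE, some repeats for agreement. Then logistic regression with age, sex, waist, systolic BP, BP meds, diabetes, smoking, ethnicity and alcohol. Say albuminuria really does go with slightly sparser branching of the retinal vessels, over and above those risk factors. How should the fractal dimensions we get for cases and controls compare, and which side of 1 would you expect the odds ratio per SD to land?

Fractal dimension describes how thoroughly the traced vessels fill the image as you look at progressively finer scales. A tree with fewer branches fills it less completely and scores lower.

Eyes differ in magnification, which made me wonder about distortion, but enlarging a pattern barely changes a measure of scaling. Cataract or high myopia can lower the score by hiding or altering fine vessels. To create or cancel your association, though, these would have to differ substantially between cases and controls after adjustment. You already adjust for age, diabetes and smoking, the main links between cataract and albuminuria, and both groups share the camera model and blinded grading. What remains should mostly be a little scatter.

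So expect a slightly lower mean fractal dimension in cases, with heavily overlapping distributions, and an adjusted odds ratio below 1 per SD increase. As a rough illustration, a deficit of 0.15 SD would give about 0.86. Expressed per SD decrease, that same result would be about 1.16.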